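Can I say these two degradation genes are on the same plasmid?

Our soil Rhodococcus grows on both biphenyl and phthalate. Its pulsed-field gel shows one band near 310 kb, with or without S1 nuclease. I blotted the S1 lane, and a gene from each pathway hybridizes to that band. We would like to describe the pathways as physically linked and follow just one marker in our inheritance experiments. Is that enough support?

Best answer: Large circles can stay in the well until S1 opens them, then land on a similarly sized plasmid's band. Your gel therefore shows at least one plasmid, and the genes could be unlinked.

Assemble the genome, design probes unique to each replicon, and blot both lanes, wells included. If one signal bands in both lanes while another moves from well to band, you have two plasmids.

Some circles also band untreated, so cut once, far from any putative ends. Circles give one full-length fragment, and linear plasmids give two shorter ones.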